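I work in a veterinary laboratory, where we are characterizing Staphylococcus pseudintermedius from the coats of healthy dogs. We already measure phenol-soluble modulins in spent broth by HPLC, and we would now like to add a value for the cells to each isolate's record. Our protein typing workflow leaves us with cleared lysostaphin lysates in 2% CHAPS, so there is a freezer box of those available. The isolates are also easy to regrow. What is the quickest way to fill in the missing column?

Regrow the isolates and wash the cells while they are still whole. In S. aureus, extracts made like your frozen ones give less of these peptides than a surface wash does. The peptides are amphipathic and may leave with proteins or lipids during clearing. That mechanism has not been demonstrated, and your species needs its own check, but you cannot assume that those tubes contain everything the cells held.

Collect the cells from 5 ml of broth, give them 10 minutes of vortexing in 300 µl of 6 M guanidine hydrochloride, and pellet them at roughly 20,000g for 5 minutes. Take the liquid through cleanup and HPLC, and head the new column "Extractable surface peptide."

For the check, divide one pellet into four equal portions. Lyse two, leave two intact, and extract all four with 2% CHAPS. Before centrifuging, add a known amount of peptide standard to one portion from each pair. Calculate recovery as (spiked result − unspiked result) / amount added. If the lysate falls short, extract its debris with guanidine to look for the remainder.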